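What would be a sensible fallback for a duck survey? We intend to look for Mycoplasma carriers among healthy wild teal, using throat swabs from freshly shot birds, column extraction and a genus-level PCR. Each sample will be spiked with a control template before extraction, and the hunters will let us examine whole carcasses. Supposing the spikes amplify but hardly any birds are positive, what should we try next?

Best answer: People will tell you to change extraction kits, but good spike recovery would argue against lost DNA or inhibition.

Look earlier, at the assumption that one patch of the body represents the bird. A group of microbes known from one organ may occupy quite another in a different host. No improvement at the bench then helps, because the organisms never entered the tube. Your throat swabs assume that teal resemble chickens. If they don't, you will count carriers as negative and may abandon a worthwhile survey.

Healthy wild geese show how large the error can be. Their carriers are found by swabbing the cloaca, while the throat reveals very few. For teal this is only a lead, so test it directly.

On the next batch of fresh carcasses, take a throat swab and a separate cloacal swab from each. Use a fine sterile synthetic swab, insert it about 1 cm into the vent and rub the wall. Freeze both in PCR-compatible medium that day, and keep your spike, as faeces may inhibit amplification. Tally the birds positive at each site alone. If the cloaca supplies most of them, make it your routine site, as it should be for geese.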